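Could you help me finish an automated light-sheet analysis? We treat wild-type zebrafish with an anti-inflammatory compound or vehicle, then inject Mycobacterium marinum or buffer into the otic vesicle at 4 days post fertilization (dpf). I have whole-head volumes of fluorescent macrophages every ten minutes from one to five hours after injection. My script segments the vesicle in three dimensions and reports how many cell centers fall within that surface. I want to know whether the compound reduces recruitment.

Enlarge your mask before running the comparison. At 4 dpf, macrophages enter the vesicle less readily than at 3 dpf and collect in the tissue around it. Your script would discard a cell that traveled to the ear and stopped beside the wall. Both treatments could then score low even if their responses differed.

1. Keep the vesicle surface and calculate each outside macrophage's distance from it.
2. Use vehicle-treated larvae as a pilot. Divide the tissue into thin concentric shells, and plot cells per tissue volume against distance for infected and buffer-injected fish. Put the outer boundary where the curves meet. No validated width exists, so fix yours before examining the drug effect.
3. Export separate counts for the interior and the surrounding band. Use their sum at a preselected time, such as four hours, as the main outcome.
4. Within each treatment, calculate net recruitment as the mean infected sum minus the mean buffer sum, then compare these net values. This accounts for resident and wound-attracted cells while keeping the tissue they occupy in the measurement.
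5. Overlay the enlarged mask on several movies to confirm that it covers the accumulating cells. Look especially at ears that the original script calls empty.
6. Rerun the analysis with a somewhat thinner and thicker band to see whether the conclusion holds.

The evidence for poorer entry is qualitative, and neither its cause nor the size of the undercount is established. Your separate counts will show how much the original mask misses.

Before describing any drug effect as specific to infection, check total macrophage numbers, attraction to leukotriene B4, and recruitment four hours after tail amputation in uninfected 3 dpf larvae. Restrict the claim to the stimuli tested.

If you prefer to keep the original script for future experiments, inject at 3 dpf.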